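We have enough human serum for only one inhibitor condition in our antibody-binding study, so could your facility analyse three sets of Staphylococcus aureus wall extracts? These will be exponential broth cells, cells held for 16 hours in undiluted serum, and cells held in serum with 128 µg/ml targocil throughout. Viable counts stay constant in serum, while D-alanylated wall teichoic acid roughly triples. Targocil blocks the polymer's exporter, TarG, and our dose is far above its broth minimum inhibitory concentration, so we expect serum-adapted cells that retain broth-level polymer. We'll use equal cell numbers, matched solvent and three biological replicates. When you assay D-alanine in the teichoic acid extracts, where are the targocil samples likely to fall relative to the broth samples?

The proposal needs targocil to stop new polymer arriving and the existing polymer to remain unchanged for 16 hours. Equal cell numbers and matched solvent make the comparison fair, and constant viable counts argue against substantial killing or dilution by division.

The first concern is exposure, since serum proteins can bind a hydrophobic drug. Yet even a known free concentration would not settle whether potency transfers from growing cells to arrested ones. An MIC records the dose at which multiplication fails, and says little about how much polymer still reaches the wall. These bacteria are already stationary in number and are adding material anyway. Whatever export remains has 16 hours to raise the amount per cell.

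The stated facts thus give no assurance of a broth-level result, but neither do they fix the size of any shortfall. It took an experiment to show that targocil, even at 128 µg/ml, generally fails to abolish the increase in serum. Protein binding and altered wall turnover are possible explanations, neither of them demonstrated, and the supporting evidence is narrow.

My prediction is that the targocil samples will remain clearly above broth in D-alanine. Unchanged antibody binding in that arm could then be wrongly taken to show that the extra polymer is irrelevant.

I recommend replacing targocil with tarocin A1 at 64 µg/ml, which blocks synthesis at TarO and has proved better at preventing this accumulation. Confirm that viable counts are unaffected, and use the planned extract assay to verify a return to baseline in your strain.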